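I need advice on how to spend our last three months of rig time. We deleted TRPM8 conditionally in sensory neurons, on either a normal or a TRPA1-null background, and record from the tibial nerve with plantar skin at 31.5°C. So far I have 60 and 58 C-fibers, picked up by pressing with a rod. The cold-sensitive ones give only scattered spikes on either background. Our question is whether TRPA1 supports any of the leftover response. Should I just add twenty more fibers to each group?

Twenty more would help little. The largest share that an unobserved class could plausibly hold is about 3/n, so going from 60 to 80 only lowers it from 5% to about 4%. Fibers that rare can matter if they fire several times more than your present responders, and being sensitive to pressure does not guarantee that you will encounter them. If TRPA1 acts there, your groups could keep looking the same.

Spend most of the time locating fibers with ice, on both backgrounds and in Cre-negative controls.

1. Raise the bath to 33–35°C and turn up the perfusion so that the skin recovers quickly. Your present temperature could hide units that activate in the low thirties.
2. Split each filament until it contains C-fiber activity and one to five mechanical fields. Use them to choose a gain that reveals small spikes.
3. Hover a 1 cm³ ice cube over the corium and move it slowly, without touching. Watch for a sudden, brisk discharge that subsides shortly after removal.
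4. Seal off the site with a ring, establish that it is a single unit, and let it warm again. Then cool it to about 7°C across 60 seconds.
5. Press on the field, because you may have either a nociceptor or a pure thermoreceptor.
6. Count every filament, including blanks and those with several units. Incidence is positives divided by that total. Aim for at least 100 per knockout, and expect only a handful of hits.

Use the remaining time for rod-found units at the new baseline, so that holding temperature cannot explain differences between searches. Cool them all. Rod sampling alone supplies your responder percentage, as ice is biased toward strong units.

Before pooling, plot spike number, peak frequency, threshold and static fraction by search. Static fraction is the spike count while your temperature trace is near its plateau, divided by the whole count.

Plantar skin may or may not contain such a class. If it appears only with TRPA1 intact despite comparable searching, treat that as a lead and test those units with a TRPA1 blocker.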